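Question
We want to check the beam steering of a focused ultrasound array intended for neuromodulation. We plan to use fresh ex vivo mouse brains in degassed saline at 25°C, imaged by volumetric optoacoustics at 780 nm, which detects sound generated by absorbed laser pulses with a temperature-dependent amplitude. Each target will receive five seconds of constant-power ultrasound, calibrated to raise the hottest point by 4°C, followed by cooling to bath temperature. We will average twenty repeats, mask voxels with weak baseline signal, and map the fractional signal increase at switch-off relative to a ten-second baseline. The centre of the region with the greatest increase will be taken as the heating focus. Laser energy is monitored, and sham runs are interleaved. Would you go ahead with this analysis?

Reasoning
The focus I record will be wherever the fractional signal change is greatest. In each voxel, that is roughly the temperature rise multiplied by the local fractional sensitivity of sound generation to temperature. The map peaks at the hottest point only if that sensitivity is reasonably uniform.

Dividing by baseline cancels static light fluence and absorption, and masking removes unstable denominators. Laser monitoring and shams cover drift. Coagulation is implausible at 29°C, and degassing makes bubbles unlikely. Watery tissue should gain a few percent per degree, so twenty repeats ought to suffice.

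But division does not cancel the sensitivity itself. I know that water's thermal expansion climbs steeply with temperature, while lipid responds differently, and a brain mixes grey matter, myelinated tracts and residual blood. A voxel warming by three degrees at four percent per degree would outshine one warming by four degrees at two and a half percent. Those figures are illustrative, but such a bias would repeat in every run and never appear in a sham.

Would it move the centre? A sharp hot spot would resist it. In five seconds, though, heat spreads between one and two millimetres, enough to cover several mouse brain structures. Yet only the earliest heat has travelled that far. The beam keeps feeding the focus until switch-off, so the temperature remains peaked there. The signal at 780 nm also comes largely from blood in water-rich surroundings, all starting at the same temperature, so the voxels that survive the mask should have broadly similar sensitivity. And I am taking the centre of a region, which a few unusually responsive voxels will move very little. I expect anatomy to roughen the map without seriously relocating it.

To lose the focus altogether, I would need the signal to stop increasing with temperature in the hottest tissue. Coagulation could do that by altering the optics, although evidence on the direction of that change is mixed and it would need checking on this rig before any hotter exposure. Here the hottest point goes from 25°C to 29°C, below body temperature, and returns to the bath temperature between repeats. Heat cannot accumulate, so absorption and fluence should stay stable and cancel in the ratio.

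I would go ahead as proposed, averaging the twenty repeats and taking the centre of the greatest fractional increase at switch-off as the heating focus. I expect a reversible rise of roughly ten to fifteen percent there.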